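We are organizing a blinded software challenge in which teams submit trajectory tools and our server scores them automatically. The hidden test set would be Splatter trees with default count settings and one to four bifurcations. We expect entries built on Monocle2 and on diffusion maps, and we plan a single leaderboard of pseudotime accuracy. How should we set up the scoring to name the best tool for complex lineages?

Embeddings of default Splatter trees often leave branches beside earlier segments. The more of these short-circuits there are, the worse Monocle2's pseudotime becomes, while diffusion maps hold steady. Whether limited divergence, noise or embedding creates them is still open. Rankings can reverse on sparsely sampled PROSSTT trees, so your leaderboard could reward a good fit to one simulator, even with blinding. Add a hidden PROSSTT set with the same bifurcation range and cells per branch. Publish scores by simulator and bifurcation count, and endorse entries whose advantage appears on both sets.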